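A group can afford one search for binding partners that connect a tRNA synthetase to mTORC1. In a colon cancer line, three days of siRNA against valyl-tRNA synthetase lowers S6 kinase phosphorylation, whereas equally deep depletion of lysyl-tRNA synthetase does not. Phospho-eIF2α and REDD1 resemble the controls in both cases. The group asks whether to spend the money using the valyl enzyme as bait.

**1. How do such normal blots arise?**
REDD1 abundance reflects synthesis divided by degradation, and both can adapt. Phospho-eIF2α reports just one inhibitory route. Both can look normal with about 70% of translation gone.

**2. Does the lysyl comparison justify the spending?**
No. Equally deep knockdowns can affect translation very differently. Measure day-three acid-precipitable [³⁵S]methionine/cysteine incorporation per cell for each, calculating (knockdown − background)/(control − background), with cycloheximide-blocked cells as background.

**3. What if valyl depletion reduces synthesis?**
Bracket that deficit for three days with cycloheximide and, separately, lactimidomycin. If phosphorylation falls similarly, translation could explain it, so postpone the search.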